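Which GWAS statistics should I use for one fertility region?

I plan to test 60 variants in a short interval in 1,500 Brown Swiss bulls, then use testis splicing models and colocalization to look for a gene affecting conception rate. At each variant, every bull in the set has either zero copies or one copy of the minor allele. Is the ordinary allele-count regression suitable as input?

Yes. Additive coding misses Brown Swiss fertility loci when the harm falls mainly on homozygotes. In that case, you would try the better of two recessive codings per variant beside additive input in S-PrediXcan and colocalization, checking extra candidates against simulated null traits.

Your bulls include no minor-allele homozygotes, however. One recessive coding would be constant, and the other would merely restate carrier versus noncarrier, which you already test. Whatever the underlying biology, recoding adds no information. Go ahead with your additive statistics.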